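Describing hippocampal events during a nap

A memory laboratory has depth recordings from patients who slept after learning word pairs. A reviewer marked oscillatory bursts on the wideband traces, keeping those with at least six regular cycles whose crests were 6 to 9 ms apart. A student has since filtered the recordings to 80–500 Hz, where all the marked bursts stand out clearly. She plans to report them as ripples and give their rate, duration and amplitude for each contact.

Her plan is sound. A ripple label becomes doubtful when its only support is that the event appeared in a filtered trace. Short bursts have broad spectra, so one centered below 80 Hz can show through the filter, and its true peak must then be sought in the unfiltered signal.

These events, however, were selected by their cycle spacing in the wideband recording. Frequency is the reciprocal of period, so intervals of 6 to 9 ms correspond to about 167 to 111 Hz. Every event lies comfortably within the ripple band, and no further spectral sorting is needed.

To obtain the rate, divide each contact's count by the minutes of artifact-free sleep reviewed. Compute the Hilbert envelope of the filtered trace and take its maximum within each event as the amplitude. Measure duration by one consistent rule, such as the time the envelope stays above half that maximum. Report medians and ranges by contact, and state the marking criteria so that readers know which ripples were included.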